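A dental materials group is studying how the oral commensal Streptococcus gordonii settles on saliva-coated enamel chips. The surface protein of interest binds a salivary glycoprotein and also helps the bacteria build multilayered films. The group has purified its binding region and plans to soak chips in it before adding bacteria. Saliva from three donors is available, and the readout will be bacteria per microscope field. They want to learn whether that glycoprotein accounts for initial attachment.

Consider how a bacterium ends up in a field. On an untreated chip, it belongs either to the background, b, or to the population held by the ligand, L. The count is b + L.

A blocker removes a fraction p of ligand-dependent attachment. However, a protein that builds multilayers may bind itself, so its domain could sit on the glycoprotein and recruit R additional bacteria through their own adhesin. The count becomes b + (1 − p)L + R.

The observed decrease is thus pL − R. If recruitment roughly equals the loss, even excellent blocking looks like none. Totals cannot separate these terms, so the design must remove R and look for signs of it.

1. Above all, obtain a different adhesin domain that covers the same ligand without binding the bacteria. With R near zero, the decrease reflects pL. Leaving zinc out of the buffer is not a dependable substitute.
2. Use a strain lacking redundant adhesins, and estimate b with an adhesin-negative derivative.
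3. Allocate chips coated with each donor's saliva to buffer, the alternative domain, the original domain and a related nonbinding domain.
4. Begin with 6 µM of each protein for 40 minutes at room temperature. Wash, incubate with bacteria for one hour at 37 °C, and rinse.
5. Count at least ten coded fields per treatment per donor. Express each donor's result as 100 × treated mean / buffer mean.
6. Divide bacteria in clumps by total bacteria, since recruitment may show up as aggregation.

A decrease with the alternative, absent with the nonbinding domain, points to a shared ligand, though it cannot distinguish among several targets. An unchanged total with fresh clumps suggests that R is masking inhibition. If neither measure moves, verify the blocker's activity and vary its dose.

This model extrapolates from sparse evidence on one skin adhesin, and this domain may block normally. Test for R directly by immobilising the domain without saliva and asking whether it captures only bacteria bearing the adhesin.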